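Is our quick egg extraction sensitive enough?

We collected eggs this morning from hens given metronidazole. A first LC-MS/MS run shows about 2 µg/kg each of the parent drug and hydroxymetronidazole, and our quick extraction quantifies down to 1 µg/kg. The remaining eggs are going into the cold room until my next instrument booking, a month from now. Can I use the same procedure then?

Most people would compare 2 with 1 and say yes, but those residues decline at 4 °C. After a month, expect roughly 2 × 0.40 = 0.8 µg/kg of metronidazole and 2 × 0.25 = 0.5 µg/kg of the metabolite, both below your limit.

Homogenise today and freeze single-use aliquots at −20 °C, where both keep for a month. Your quick extraction should then suffice. If you must refrigerate, use solid-phase extraction with concentration, validated and calibrated from well below 0.5 to above 2 µg/kg. These factors have limited support, so reassay stored portions early.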